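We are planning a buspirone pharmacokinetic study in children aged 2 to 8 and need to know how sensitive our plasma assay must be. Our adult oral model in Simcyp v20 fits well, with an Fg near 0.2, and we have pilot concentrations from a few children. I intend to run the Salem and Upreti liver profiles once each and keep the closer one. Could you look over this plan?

Set intestinal CYP3A4 ontogeny yourself, because those two runs would differ in two organs. Version 20 gives Salem a maturing gut and Upreti a flat one. At your Fg, exposure varies almost inversely with gut activity, so a sound liver function could look wrong.

Cross both liver profiles with maturing, flat and Upreti gut curves. Keep the pairing whose predicted/observed ratios stay nearest one across ages. Evidence for Upreti in both organs is limited and mixed, so test it on your pilot data. If those cannot separate the pairings, design the assay for the lowest predicted concentrations.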